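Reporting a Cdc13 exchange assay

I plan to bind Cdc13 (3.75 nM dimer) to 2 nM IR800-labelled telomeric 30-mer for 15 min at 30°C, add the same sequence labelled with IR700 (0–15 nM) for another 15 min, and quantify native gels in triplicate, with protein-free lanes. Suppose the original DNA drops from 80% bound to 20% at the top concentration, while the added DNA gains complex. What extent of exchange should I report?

The protein is in excess during the first incubation. At 80% bound, only 1.6 nM DNA is in complex, leaving nominally about 2 nM dimer unoccupied. Some IR700 complex could therefore form without any original DNA being released, so the gain in that channel would overstate exchange.

That does not undermine the loss of IR800 complex. Spare protein soaks up added DNA and can rebind released DNA, so it makes displacement harder to see. A fall from 80% to 20% requires the original DNA to have left the protein, and measuring the bound fraction within that channel avoids differences in dye brightness.

The fraction of original complex lost is (80 − 20)/80, or 75%, corresponding to 1.2 nM DNA. You should not expect complete loss, because the two DNAs compete for the same sites. As a rough check, if each dimer binds one 30-mer, 3.75 nM dimer shared across 17 nM total DNA would leave about 22% of each bound at equilibrium. Your result is consistent with nearly complete mixing, although that comparison depends on the active protein concentration and stoichiometry.

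Report that about 75% of the preformed complex exchanged within 15 minutes at 30°C with 15 nM added DNA, measured as net loss of IR800 complex relative to the lane without added DNA. Give the mean and spread of the triplicates, and show the IR700 gain as supporting evidence.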